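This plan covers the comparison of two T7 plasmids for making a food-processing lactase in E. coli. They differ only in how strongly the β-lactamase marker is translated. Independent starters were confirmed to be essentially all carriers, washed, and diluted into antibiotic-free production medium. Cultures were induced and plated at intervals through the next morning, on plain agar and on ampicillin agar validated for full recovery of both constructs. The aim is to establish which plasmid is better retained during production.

The natural first move is to compare the two retention curves, and that is what we will do. For each culture and time, retention is the selective count divided by the plain count after correcting for dilution. We will report the difference, weakened marker minus original, with a confidence interval based on independent cultures. Intermediate times will appear alongside the overnight result, when both populations may have lost most of their plasmid.

Such a difference becomes ambiguous when cultures grow in ampicillin. A weaker marker then prolongs the drug's life while also reducing the protein that carriers must make, and selection can receive credit it has not earned. Our cells were washed and grown without antibiotic, so there was no selection to prolong. The ampicillin in the plates only identifies carriers after sampling. We therefore need no extra culture arms or drug decay measurements.

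We will name the better-retained plasmid directly from this comparison, if a difference is resolved. The conclusion will cover retention for this lactase over the times sampled.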